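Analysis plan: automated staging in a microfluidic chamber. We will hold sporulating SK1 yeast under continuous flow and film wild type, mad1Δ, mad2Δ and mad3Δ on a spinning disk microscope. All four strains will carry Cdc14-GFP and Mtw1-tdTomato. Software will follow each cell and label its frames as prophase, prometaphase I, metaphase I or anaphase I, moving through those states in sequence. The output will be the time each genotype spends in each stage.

The software must timestamp events independently. In SK1 meiosis I, mad1Δ and mad2Δ often release Cdc14 before the kinetochore cluster splits, unlike wild type and mad3Δ, so a forced sequence would mislabel them. They are also slow from reclustering at prophase exit to splitting, an interval we will report separately. We will plot release time minus splitting time per cell, keeping negative values. Release alone will not define anaphase I in these two mutants. We will use bulk Rec8-GFP loss in mad2Δ sister strains, and in mad1Δ after confirming that it follows splitting and matches poleward kinetochore separation.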